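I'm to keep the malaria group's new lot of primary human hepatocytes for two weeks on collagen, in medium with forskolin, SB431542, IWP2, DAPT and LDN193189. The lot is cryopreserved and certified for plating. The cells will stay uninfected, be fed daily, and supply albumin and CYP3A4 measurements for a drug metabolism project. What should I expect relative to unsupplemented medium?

Poor attachment after thawing is the obvious fear, but this lot is certified to plate.

What makes me pause is a ready-made mixture designed around the host cell's condition. Such a recipe can mislead when it is borrowed for another outcome, since success at one job doesn't establish success at a second. This one supports *P. falciparum* schizont numbers and size poorly, for unknown reasons, although three of its ingredients help separately. For a parasite assay I would choose additives singly.

But these plates will never hold a parasite. Albumin and CYP3A4 report differentiation, the very thing the cocktail preserves. I expect both to hold up better than in unsupplemented medium, and I'll use all five compounds as planned.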